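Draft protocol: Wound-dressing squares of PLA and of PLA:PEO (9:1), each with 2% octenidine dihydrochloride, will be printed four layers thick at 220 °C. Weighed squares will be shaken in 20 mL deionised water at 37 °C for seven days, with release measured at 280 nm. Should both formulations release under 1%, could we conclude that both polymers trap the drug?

Comments: This inference blames the solid for an empty solution, although the solute will have been strongly heated since it was last known to dissolve. A substance altered by processing may fail to appear simply because the liquid cannot take it up.

At this printing temperature octenidine can turn sparingly soluble without losing activity, possibly as HCl escapes. Water would give your supposed result even for PLA:PEO, which can release nearly all its drug into surfactant. You could reject a useful dressing. Retention can be claimed only under sink conditions for the heated drug, so amend the draft as follows.

1. Expose drug powder to any extrusion heating, then to 220 °C for five minutes.
2. Measure its solubility at 37 °C in 2 wt% Tween 20.
3. Test squares in that medium alongside water, using at least 20 mL and at least three times the load divided by solubility.
4. Extract the spent squares, and infer retention only if both media give low release and the drug is recovered.
5. If release is low in water but high in Tween, report a limit set by the medium.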